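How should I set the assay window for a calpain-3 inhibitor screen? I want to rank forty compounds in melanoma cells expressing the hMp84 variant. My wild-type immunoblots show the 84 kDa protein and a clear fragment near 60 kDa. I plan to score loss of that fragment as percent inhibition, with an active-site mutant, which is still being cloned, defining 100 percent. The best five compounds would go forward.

Rank the compounds by cleavage of a substrate, and first confirm that this readout separates wild type from mutant. Your proposed window could be close to zero.

Inactivating a protease removes only the cutting it does itself. Unlike muscle calpain-3, hMp84 in melanoma cells gives substantial full-length protein and similar fragments with or without its active site, although essentially only the wild type harms the cells. A perfect inhibitor could therefore leave your 60 kDa band in place, while a compound that removes it might be hitting another enzyme.

The evidence is qualitative, and cutting by other proteases is inferred, so check once your mutant is ready. Blot vector, wild type and mutant at matched times, keeping attached and floating cells separately and lysing parallel samples directly in denaturing buffer. Calculate fragments / (fragments + full-length). Only the drop from wild type to mutant can be credited to the construct's activity. If that drop is small, the band cannot rank inhibitors. Protection against detachment would make a useful secondary readout.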